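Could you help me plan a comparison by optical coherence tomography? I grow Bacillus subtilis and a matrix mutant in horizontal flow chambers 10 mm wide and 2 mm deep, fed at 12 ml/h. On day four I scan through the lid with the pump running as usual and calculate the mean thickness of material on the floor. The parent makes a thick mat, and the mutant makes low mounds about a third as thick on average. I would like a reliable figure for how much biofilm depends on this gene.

The usual approach is to count everything that scatters light above the floor as biofilm, but sediment scatters light too. Your wall shear stress, 6μQ/(wh²) for viscosity μ, flow Q, width w and depth h, is only about 0.5 mPa. Loose aggregates can lie there undisturbed and could make up much of the mutant's thickness, concealing how severe its defect is.

1. Use a spare parent chamber to choose a flush, since no universal setting exists. Increase the flow in stages until nothing drifts and thickness plateaus, stopping short of tearing the mat.
2. Scan marked positions in all experimental chambers.
3. Give every chamber that same flush with complete medium at growth temperature, recording ml/h and duration.
4. Rescan the positions and compare strains by retained thickness. Keep the first scans too, because fragile biofilm can also wash away.
5. Examine the remaining mounds by fluorescence microscopy with SYTO 9 and propidium iodide, since tomography cannot establish viability.

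Call mounds that leave loosely associated cells. Before attributing the loss to the gene, confirm that the mutant grows in liquid medium and that complementation restores a mat that survives flushing.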